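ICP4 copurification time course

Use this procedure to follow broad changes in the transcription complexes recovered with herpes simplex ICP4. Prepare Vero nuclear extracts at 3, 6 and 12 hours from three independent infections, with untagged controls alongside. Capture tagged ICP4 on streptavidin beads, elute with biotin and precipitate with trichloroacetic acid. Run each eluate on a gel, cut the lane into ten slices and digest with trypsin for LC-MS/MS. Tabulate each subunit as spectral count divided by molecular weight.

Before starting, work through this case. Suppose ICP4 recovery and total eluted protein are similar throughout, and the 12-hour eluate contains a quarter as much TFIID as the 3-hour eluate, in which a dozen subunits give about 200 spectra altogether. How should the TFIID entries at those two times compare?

Had this comparison misled you despite clean untagged controls, I would look first at peptide sampling in the instrument, which those controls don't test. A quarter of 200 spectra is 50, with rough counting errors of 14 and 7, respectively. Erasing a difference of 150 would take about nine times their combined error, so sampling is very unlikely to hide it. Individual subunits are shakier, falling from about 17 spectra to about 4 on average.

Counts can also respond nonlinearly, because dynamic exclusion compresses differences and weak peptides drop below the selection threshold. At these modest counts, saturation should be limited, and similar total protein across identically sliced lanes keeps competition for sequencing comparable. Similar ICP4 recovery also removes bait yield as an explanation.

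Expect the 12-hour TFIID entries to be roughly a quarter of their 3-hour values, corresponding to about 50 spectra altogether. Dividing by molecular weight leaves each subunit's ratio unchanged. Small or poorly detected subunits may read zero without being truly absent, so read the decline across the whole complex, where it should be clear.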